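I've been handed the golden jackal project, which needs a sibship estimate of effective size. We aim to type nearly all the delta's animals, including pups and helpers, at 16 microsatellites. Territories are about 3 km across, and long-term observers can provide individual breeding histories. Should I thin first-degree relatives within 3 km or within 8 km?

Eight kilometres spans several families, while the excess of young relatives sits inside each one. A correction coarser than its target removes useful records along with redundant ones, especially when coverage is nearly total, and the net effect is hard to foresee.

I could lose littermates that now breed on separate territories. Arithmetic suggests a higher Ne, but similarly broad thinning in wolves can take a third or more off it. That effect is unexplained and thinly documented, so I can only suspect that my jackals would look too few as well.

I'll start at 3 km, matching the territory, because going wider may lower the estimate. To find out, I'll also run 2, 5 and 8 km, with random subsamples of equal size for comparison. The wolf shortcut of one effective individual per pack isn't calibrated for jackals. I'll calculate demographic Ne from adult numbers and completed breeding histories, and favour the distance that follows it.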